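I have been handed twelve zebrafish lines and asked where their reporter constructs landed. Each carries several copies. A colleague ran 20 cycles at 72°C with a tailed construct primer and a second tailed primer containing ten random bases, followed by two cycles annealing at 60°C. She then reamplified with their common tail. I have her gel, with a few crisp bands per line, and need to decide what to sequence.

I expect these bands to be real insertion boundaries. Counting genomic sites for the degenerate primer would suggest otherwise, but sites rarely get used when each variant is so scarce. A boundary, already enriched by linear copying, needs one such priming. An unrelated fragment needs two, and she allowed only two permissive cycles. That explanation is inferred, and the evidence comes from maize, so I will repeat both rounds with each first-round primer alone. If bands require both, I will clone them without nesting. Adding permissive cycles would erode my advantage.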